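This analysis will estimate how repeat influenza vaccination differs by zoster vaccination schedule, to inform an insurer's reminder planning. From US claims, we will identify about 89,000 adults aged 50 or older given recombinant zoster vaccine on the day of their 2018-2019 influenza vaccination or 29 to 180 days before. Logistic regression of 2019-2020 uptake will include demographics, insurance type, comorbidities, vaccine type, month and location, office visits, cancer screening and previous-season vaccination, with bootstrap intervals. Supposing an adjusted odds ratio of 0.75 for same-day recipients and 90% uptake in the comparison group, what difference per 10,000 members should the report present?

I need to convert the odds ratio first, because uptake is near its ceiling and 0.75 cannot be read as 25% fewer vaccinations. Uptake of 90% means odds of 9. Multiplying by 0.75 gives 6.75, which corresponds to 87.1%. That is about 8,710 vaccinated per 10,000 against 9,000, with non-returners rising from 1,000 to about 1,290.

Could same-day recipients simply be less interested in prevention? I can size that by imagining a hidden trait that halves the odds of returning, taking uptake from 90% to about 82%. To produce a 2.9-point gap, it would need to be roughly 35 percentage points more common among same-day recipients after adjustment. Yet everyone here obtained both vaccines, and the model already includes previous-season vaccination, office visits and cancer screening, which are good markers of that inclination. A leftover imbalance of five to ten points would account for roughly 40 to 80 per 10,000, well short of the whole difference.

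I also wonder whether the comparison group is selected for persistence, since its members came back for an influenza shot after experiencing the zoster vaccine. Losing even a few percent at that step could explain much of the gap, which matters for any claim that separating the shots would improve uptake. For reminder planning, though, the insurer needs to know which members are less likely to return, and these groups still differ by that amount.

I would present about 290 fewer influenza vaccinations per 10,000 same-day recipients, or 87.1% versus 90.0%, described as an adjusted association. The final figure should come from averaging the model's predicted probabilities under each schedule, which may shift it slightly, and bootstrapping that difference. With 89,000 people and reasonably sized groups, I would expect a 95% interval of roughly 50 per 10,000 either side.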